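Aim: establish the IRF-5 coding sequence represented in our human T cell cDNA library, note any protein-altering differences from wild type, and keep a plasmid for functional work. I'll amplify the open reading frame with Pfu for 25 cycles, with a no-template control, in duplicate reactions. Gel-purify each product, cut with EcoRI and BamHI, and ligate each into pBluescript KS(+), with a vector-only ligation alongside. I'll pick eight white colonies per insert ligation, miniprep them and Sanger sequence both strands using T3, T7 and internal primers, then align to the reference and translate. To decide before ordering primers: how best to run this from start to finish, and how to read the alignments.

Each Sanger trace reports one cloned molecule, so a copying error looks as clean as a real variant. At roughly one or two errors per million bases per doubling, Pfu copying 1.5 kb for up to 25 doublings would alter about 4 to 8% of clones. With no true variant, sixteen clones should therefore match the reference apart from perhaps one or two isolated changes. The same error is very unlikely in both reactions, whereas an evenly expressed heterozygous allele should appear in about half the clones from each. A reverse transcription error could reach both, but would be common only if the library held very few independent IRF-5 molecules.

A second source of apparent differences is the reference itself. IRF-5 has several splice forms and a common 30-base in-frame insertion/deletion in exon 6. Block gaps should be compared with annotated transcripts before being called mutations, but they do not undermine the method.

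An internal EcoRI or BamHI site would fragment the insert. A search of the reference isoforms before ordering, and a size check after digestion, readily settle that.

The plan can run as proposed. Place the primers just outside the coding region so that they do not overwrite terminal variants, retain the Kozak sequence, and add one restriction site to each with about six spare 5′ bases. Keep the duplicates separate, and proceed if the no-template control is blank and the vector-only plate has few white colonies. Assemble both strands, group clones by isoform and translate. Accept changes recurring in both reactions as present in the library, and treat isolated substitutions as probable errors. Attributing a novel change to the donor requires genomic DNA or fresh RNA. Keep a fully sequenced clone matching the consensus for its isoform and allele, and subclone it into a mammalian expression vector for work in cells.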